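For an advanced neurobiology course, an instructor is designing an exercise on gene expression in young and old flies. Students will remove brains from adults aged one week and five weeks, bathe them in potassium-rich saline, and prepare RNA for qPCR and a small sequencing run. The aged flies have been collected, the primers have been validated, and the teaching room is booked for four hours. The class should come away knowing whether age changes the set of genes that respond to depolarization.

Most people would first try a one-hour soak, since an hour works well when fly neurons are driven through light- or heat-gated channels. With KCl, that choice catches the response before it has developed. Expect only a modest rise in hr38, hardly any in sr, and a short catalogue full of heat-shock genes. The class could end up comparing how old and young tissue handle stress, or wrongly decide that depolarization had failed.

Build the session around a 90-minute incubation instead.

1. Make saline with 85–90 mM KCl, substituting the extra KCl for an equal amount of NaCl.
2. For each age, lyse some brains straight after dissection, and divide the rest between this solution and normal saline.
3. Leave both dishes for the full 90 minutes, then lyse without delay.
4. Confirm that hr38 clearly exceeds the incubated control before sequencing.

The best time is not firmly established. When rehearsing the exercise, sample at 60, 90 and 120 minutes, and adopt the earliest point with clear marker induction at which stress genes no longer dominate.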